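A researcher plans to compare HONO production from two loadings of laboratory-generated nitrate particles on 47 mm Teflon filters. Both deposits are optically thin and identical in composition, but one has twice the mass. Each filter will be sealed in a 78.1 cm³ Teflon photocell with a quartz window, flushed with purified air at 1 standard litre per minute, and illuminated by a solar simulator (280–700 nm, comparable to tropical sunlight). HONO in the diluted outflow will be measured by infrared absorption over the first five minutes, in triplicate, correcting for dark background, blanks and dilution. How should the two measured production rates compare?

The lamp that produces HONO also destroys it, because HONO absorbs strongly between about 300 and 400 nm. What matters is how long the gas stays in the light. A 78.1 cm³ cell flushed at 1 litre per minute has a residence time of about 4.7 seconds, whereas the photolytic lifetime of HONO in tropical sunlight is roughly ten minutes. Only about 1% is therefore lost before it leaves the cell. That loss is also first order, so it removes the same fraction at both loadings and cancels in the ratio. The short residence time also means that the cell flushes through within roughly 15 seconds, a small part of the five-minute measurement that is the same for both filters.

The comparison thus depends on production at the filter, which is the photolysis rate constant multiplied by the amount of illuminated nitrate. Both deposits are optically thin, so the extra particles do not appreciably shade one another, and identical composition gives them the same rate constant and HONO yield. Even with a fast rate constant of around 10⁻⁴ s⁻¹, five minutes would consume only about 3% of the nitrate in either sample.

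After the stated corrections, the heavier deposit should produce HONO at about twice the rate of the lighter one, within the scatter of the triplicates. Expressed per mole of nitrate, the two rates should be the same.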